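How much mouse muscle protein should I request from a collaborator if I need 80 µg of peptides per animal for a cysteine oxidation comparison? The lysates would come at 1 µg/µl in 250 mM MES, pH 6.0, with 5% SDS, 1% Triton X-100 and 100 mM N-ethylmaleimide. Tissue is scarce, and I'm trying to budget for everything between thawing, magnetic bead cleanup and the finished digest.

Budget on recovering about half or more as peptides, with no allowance for a preliminary buffer exchange or pH adjustment. Those steps are unnecessary because SP3, ethanol-induced binding to carboxylate beads, works directly in your pH 6.0 lysate despite the N-ethylmaleimide.

Mix 200 µl of lysate with 40 µl of beads (50 µg/µl) and 400 µl of absolute ethanol. Separate, wash twice with 80% ethanol, digest at pH 7.7, and pool the digest with a second elution. That should give roughly 100 µg or more, so request 200 µg per animal.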